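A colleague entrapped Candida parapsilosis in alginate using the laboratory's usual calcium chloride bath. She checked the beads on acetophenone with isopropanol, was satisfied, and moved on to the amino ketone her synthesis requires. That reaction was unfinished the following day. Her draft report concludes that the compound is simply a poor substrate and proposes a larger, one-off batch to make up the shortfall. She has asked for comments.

The conclusion is premature because only one gelling ion was tried. Calcium is a choice that affects catalysis, and fresh zinc beads of this yeast can convert slow amino ketones appreciably further. Her acetophenone check offers little reassurance, since easy substrates reach nearly the same plateau in either gel.

Before enlarging anything, she should divide one cell slurry between chilled 2% w/v baths of zinc chloride and calcium chloride, forming 1.5–2 mm beads. Both need a 12-hour cure and three washes with 50 mM Tris at pH 7.5. She need not shorten the zinc exposure for fear of poisoning the catalyst.

She should then shake each at 0.3 g/mL in 25 mM Tris, pH 7.0, with 10 mM amino ketone and 4% v/v isopropanol at 30 °C. Conversion at 2, 4, 8 and 24 hours, together with enantiomeric excess, should decide, because the supporting evidence is sparse and a very poor substrate may remain poor. Calcium is preferable for extended reuse, but her one-off batch makes zinc the first candidate.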